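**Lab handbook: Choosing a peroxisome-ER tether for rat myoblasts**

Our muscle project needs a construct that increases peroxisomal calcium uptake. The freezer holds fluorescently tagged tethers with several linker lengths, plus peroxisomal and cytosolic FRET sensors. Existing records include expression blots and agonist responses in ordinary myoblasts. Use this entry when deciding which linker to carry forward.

The usual approach is to equalize expression and pick the largest response. However, linkers can change both targeting and peroxisome position, and native contacts can make unequal tethers look alike. Steps 1 and 3 therefore matter most.

1. **Test with and without ACBD5.** Pair every tether, and a non-bridging control, with both control and rat ACBD5 siRNA. Add siRNA 72 hours and plasmids 24 hours before imaging. Depleting this native tether reveals whether a construct can replace lost contact.

2. **Verify the loss.** Blot for ACBD5 and track peroxisomes at 50 ms intervals. Detached organelles should move faster. Track before adding agonist, which can slow them.

3. **Locate the construct.** Record each cell's fraction of tether on peroxisomes and their distance from the nucleus. Compare within a shared range of peroxisomal tether signal. Poor delivery can mimic unfavorable spacing, and perinuclear ER may behave differently.

4. **Separate the calcium sources.** Stimulate in calcium-free buffer, allow recovery, then add 1 mM calcium. HeLa cells take 100 µM histamine, but confirm a suitable agonist for myoblasts. Depletion should weaken uptake after ER release and mostly spare uptake after entry.

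5. **Keep baseline, peak and rise.** Rise is peak minus the preceding baseline, so a lower resting ratio can enlarge it. Repeat with the cytosolic sensor to detect cell-wide changes.

6. **Test the tether-by-depletion interaction.** Count independent transfections, since cells in a dish are not independent. Recheck differences at similar targeting and position.

7. **Limit the claim.** Record a construct effect unless electron microscopy shows distinct gaps with comparable targeting, position, contact extent and cytosolic responses.

Support comes from limited HeLa work, the matching is unvalidated, and no best gap is known. Estimate myoblast effect sizes in a pilot.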